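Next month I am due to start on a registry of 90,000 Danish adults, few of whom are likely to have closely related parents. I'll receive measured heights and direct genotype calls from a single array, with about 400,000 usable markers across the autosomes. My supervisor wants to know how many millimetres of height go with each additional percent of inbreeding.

A cohort this outbred is where the convenient F_UNI score flattens slopes most: β_UNI ≈ β_ROH × var(F_ROH)/var(F_UNI). The homozygosity it counts outside long runs mostly adds noise.

I'll therefore total each person's homozygous runs over 1,500 kb and divide by 3,000,000 kb for F_ROH, then regress height on that, age, sex and ten principal components.

Other labs' findings are mixed, so I'll also try F_UNI alone and beside F_ROH, expecting the predicted flattening and little independent signal. Short of clear disagreement, my supervisor gets the F_ROH slope divided by 100.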